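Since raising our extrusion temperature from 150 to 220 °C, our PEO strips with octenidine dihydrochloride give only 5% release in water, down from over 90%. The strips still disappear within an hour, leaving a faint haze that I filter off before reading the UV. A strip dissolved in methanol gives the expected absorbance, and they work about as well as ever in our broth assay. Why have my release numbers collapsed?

My best bet is that the octenidine leaves the strip but ends up on your filter. Heating the dihydrochloride to about 220 °C can leave it poorly soluble in water yet still antimicrobial, so the haze is probably undissolved drug. The methanol result and broth activity fit that, and a strip that has dissolved can't be holding it back.

Loss of HCl may be responsible, but that chemistry is uncertain. PEO can also oxidise at 220 °C, and degradation products or altered additives could tie up cationic octenidine in fine particles. The other candidate is adsorption of dissolved octenidine to the membrane, particularly if you've changed filters or are filtering smaller volumes.

Heat some drug alone at 220 °C for your residence time, or about five minutes, and compare its water solubility with unheated drug. A large drop implicates the drug itself.

Then dissolve one strip in water and split the hazy liquid three ways. Filter one portion as usual, centrifuge another at about 15,000 g for 20 minutes, and leave the third untreated. Dilute the filtrate, supernatant and untreated portion equally with enough methanol to clear the haze, then read near 280 nm against matching standards. Extract the pellet with methanol too, and pass an aqueous standard through a fresh filter. Scan the full spectra, since a raised baseline around 350 nm warns of scattering.

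Full recovery in the untreated portion, with drug in the pellet, confirms that the haze carries it. A high supernatant reading and losses from the filtered standard indicate adsorption, so centrifuge instead or validate another membrane and discard volume. If only the sample filtrate is low, suspect particles too fine to pellet. If nothing adds up, use HPLC, because UV alone can miss degradation.

If the haze is responsible, return to 150 °C or the lowest temperature that extrudes well. If you need more heat, dry the blend, shorten the residence time and, for PEO oxidation, try about 0.1% BHT or vitamin E, with a drug-free strip for comparison.

Should you keep the current strips, measure release in 2 wt% Tween 20, using enough to dissolve at least three times the dose of heated drug. Tween can absorb at 280 nm, so match standards and blanks. Surfactant probably overstates delivery in use, so run water alongside and report dissolved and total dispersed drug separately.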